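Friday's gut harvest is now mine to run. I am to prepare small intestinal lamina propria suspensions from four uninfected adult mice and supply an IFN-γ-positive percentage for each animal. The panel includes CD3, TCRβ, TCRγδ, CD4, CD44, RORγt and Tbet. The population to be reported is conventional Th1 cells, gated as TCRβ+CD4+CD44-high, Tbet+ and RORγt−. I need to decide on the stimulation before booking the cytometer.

The signal in this assay comes from cytokine that builds up inside a cell during a short culture. PMA activates protein kinase C, ionomycin raises intracellular calcium, and monensin keeps the resulting protein from leaving. My percentage therefore reflects capacity as long as those signals are enough to switch on IFN-γ in the cells I gate.

They aren't enough for the RORγt+ γδ T cells of this tissue. Those make negligible IFN-γ under ordinary stimulation and produce it when IL-23 is given ahead of PMA/ionomycin, so an unprimed stain understates what they can do.

My gate, however, contains conventional αβ Th1 cells. These are differentiated effectors that readily make IFN-γ in response to PMA/ionomycin itself. The γδ cells share the well but contribute nothing to the percentage I am reporting, so the routine assay measures just what is wanted.

I'll give the suspensions our normal four hours with PMA, ionomycin and monensin, stain them, and report the IFN-γ+ fraction of live Th1 cells for each mouse.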